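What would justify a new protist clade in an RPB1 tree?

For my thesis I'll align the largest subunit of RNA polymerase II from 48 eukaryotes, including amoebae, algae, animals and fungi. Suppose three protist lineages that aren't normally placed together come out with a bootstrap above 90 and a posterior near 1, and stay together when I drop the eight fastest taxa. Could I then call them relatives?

Not on that basis. Deep RPB1 trees are known to unite some of their slowest sequences with just that sort of support, even after the fast taxa are dropped. You could be presenting similar rates as ancestry.

What would justify the claim is evidence from elsewhere in the genome. Build trees from other genes in which your three lineages evolve at ordinary rates, and search those genes for shared derived indels or intron positions. A marker in RPB1 itself could have travelled with a laterally transferred gene. An empty marker search is only weak evidence against the clade.

You can also see whether the group tracks rate. Reduce each lineage to its shortest-branched sequence, then tally, for every sequence, the columns where it alone differs from an otherwise constant residue. Put your three in one at a time so they can't mask each other, and call near scores tied. Three low ranks mean the support shouldn't be trusted, though no ranking reveals why they group.

With outside corroboration, call them relatives however slow they are. Without it, write "unresolved by RPB1".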